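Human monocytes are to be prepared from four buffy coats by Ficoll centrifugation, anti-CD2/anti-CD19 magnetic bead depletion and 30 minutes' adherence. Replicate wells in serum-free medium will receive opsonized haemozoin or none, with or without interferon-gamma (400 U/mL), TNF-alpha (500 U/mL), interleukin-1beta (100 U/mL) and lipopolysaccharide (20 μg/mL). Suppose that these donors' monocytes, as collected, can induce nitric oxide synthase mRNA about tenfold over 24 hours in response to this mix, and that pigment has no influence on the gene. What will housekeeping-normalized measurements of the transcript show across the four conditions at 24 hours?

I first wonder whether the preparation could leave these monocytes dying or unresponsive. Ficoll exposure is brief, and the anti-CD2 and anti-CD19 beads target lymphocytes, leaving the recovered monocytes essentially untouched. Thirty minutes on plastic activates some genes transiently, but every well shares that history. A day without serum will cost some cells, although adherence and inflammatory stimuli favour survival, and normalization corrects for modest losses. Hiding a tenfold induction would take widespread death or profound tolerance, which I have no reason to expect from these steps.

Serum-free medium also lacks lipopolysaccharide-binding protein, which could weaken that stimulus. However, this matters mainly at nanogram concentrations. At 20 μg/mL, with three cytokines acting through their own receptors, I expect ample stimulation.

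Then I consider what the pigment brings with it. Its opsonins engage phagocytic receptors, but I am given that it leaves this gene alone. Haem carried into the RNA could inhibit reverse transcription or amplification, yet ordinary purification removes most of it, and mild inhibition should affect target and reference similarly. It would need to be strong and selective to change the pattern, and delayed housekeeping amplification at equal RNA input would flag it.

I therefore expect untreated cells to sit at 1, haemozoin alone at about 1, the cytokine and lipopolysaccharide mix at about 10, and the mix plus haemozoin also at about 10. Donors will vary in magnitude, but the mix should induce the transcript equally with and without pigment.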